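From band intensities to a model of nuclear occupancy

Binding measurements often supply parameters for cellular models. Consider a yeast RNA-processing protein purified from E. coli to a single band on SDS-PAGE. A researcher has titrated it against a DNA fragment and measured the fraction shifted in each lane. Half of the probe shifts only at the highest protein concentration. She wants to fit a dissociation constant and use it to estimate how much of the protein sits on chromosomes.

A direct fit assumes that the added protein is available to bind DNA. RNA-binding proteins, however, can retain bacterial RNA even after boiling in SDS and electrophoresis. That RNA may inflate the apparent dissociation constant, and the model would inherit the error.

The titration should therefore be repeated with matched RNase-treated and mock-treated aliquots. A starting digest uses 0.5 units of RNase A and 20 units of RNase T1 per 500 ng protein for 30 minutes at 37°C. RNase alone must not shift the probe, and neither aliquot should give the shifted band without probe. The treated protein must remain soluble, lack RNA on a gel, and give an A260/280 of approximately 0.5–0.7 after digestion products are removed. Where digestion fails, anion exchange or on-column washing with 4–8 M urea and refolding is worth trying.

If removal strengthens binding, the cleaned protein supplies the curve to fit. Evidence on the size of this effect is too sparse to justify a correction factor. Even the new constant cannot establish chromosomal occupancy, because RNA is abundant in the nucleus and may compete there too.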